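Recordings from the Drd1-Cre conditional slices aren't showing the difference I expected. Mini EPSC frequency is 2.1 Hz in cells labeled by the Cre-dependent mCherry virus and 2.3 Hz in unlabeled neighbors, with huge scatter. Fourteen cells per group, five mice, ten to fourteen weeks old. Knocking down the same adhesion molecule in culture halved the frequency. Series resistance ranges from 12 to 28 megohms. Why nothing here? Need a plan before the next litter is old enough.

My best bet is that the comparison hides the effect. Assuming this is striatum, unlabeled neighbors are mostly D2 cells, plus uninfected D1 cells that are also knockouts. With GENSAT Drd1-Cre, many D2 cells can lose the transcript too, possibly through early Cre expression that your virus wouldn't report. You need labeled D1 cells from Cre-positive littermates without the floxed allele, so plan to inject both genotypes.

D2 loss may not apply to your allele or region, so check spare tissue now with an exon-specific in situ probe plus Drd1 and Drd2, which also tests for incomplete deletion. Compare both populations with Cre-negative tissue, ideally using a germline null for background. Noise could also conceal a modest effect, so record blind, keep series resistance below 20 megohms, and aim for about 20 cells from six mice per genotype, analyzed by animal.

If that comparison is flat, suspect developmental compensation and delete acutely with AAV-Cre in adult floxed mice, recording three to four weeks later. Meanwhile, try rescuing the culture knockdown, since the halving could be off-target.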